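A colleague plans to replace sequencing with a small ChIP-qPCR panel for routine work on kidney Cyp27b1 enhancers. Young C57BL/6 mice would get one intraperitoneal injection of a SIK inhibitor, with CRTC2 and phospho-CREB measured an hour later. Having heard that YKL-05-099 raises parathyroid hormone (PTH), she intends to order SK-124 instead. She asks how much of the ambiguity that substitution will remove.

The substitution should remove the PTH rise and the severalfold phospho-CREB increase while preserving CRTC2 recruitment. That makes SK-124 the better bet for isolating SIK inhibition. Results differ among laboratories, however, and her plan lacks the serum measurements that would show it worked in her mice. Like sequencing, qPCR cannot reveal what sent a protein to an enhancer.

She also cannot read the lost signal as PTH's exact share. The hormone is the likely cause of the extra phospho-CREB, but changing drugs changes selectivity, dose and vehicle as well. Indirect effects remain possible too, since both drugs raise FGF23, which suppresses Cyp27b1.

I recommend these revisions.

1. Give SK-124 at 40 mg/kg in 15% hydroxypropyl-β-cyclodextrin. For comparison, include YKL-05-099 at 30 mg/kg in PBS with 25 mM HCl, injected PTH, and a vehicle group for each.
2. Assay PTH at 0.5, 1 and 3 hours and at harvest against time-matched vehicle, and add FGF23. Normal calcium and phosphate do not exclude a PTH rise.
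3. Change vehicle or handling if vehicle alone raises PTH. Answer a drug-only rise with hormone blockade or another inhibitor.
4. Collect chromatin one hour after the inhibitors but 30 minutes after PTH, whose phospho-CREB response has ended by an hour.
5. Calculate percent input for both antibodies and divide treated by vehicle. Look at the underlying values, because a baseline near background exaggerates the ratio.
6. Regard responses common to both drugs as probably on-target, though perhaps indirect, and those confined to PTH and YKL-05-099 as probably hormonal. Establishing the latter requires blocking PTH or its receptor.

She should order SK-124, add the blood collection, and attribute to SIK inhibition only the enrichment that appears without a rise in PTH.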